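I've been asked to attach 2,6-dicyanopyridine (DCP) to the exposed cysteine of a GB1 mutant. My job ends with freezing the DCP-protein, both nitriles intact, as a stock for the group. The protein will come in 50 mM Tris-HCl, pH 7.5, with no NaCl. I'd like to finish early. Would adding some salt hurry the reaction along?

I associate salt with the later condensation of free cysteine onto the nitriles. There, 10 mM cysteine overnight converts neither on GB1 without salt, and only one with 300 mM NaCl. For that I'd use 0.5 M cysteine and 300 mM NaCl for 30 minutes, as also works on ERp29 and maltose binding protein, and confirm +208 Da by intact mass.

But I'm only putting DCP on the protein's thiol, and salt doesn't accelerate that step. I'll run the attachment in the buffer it comes in.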